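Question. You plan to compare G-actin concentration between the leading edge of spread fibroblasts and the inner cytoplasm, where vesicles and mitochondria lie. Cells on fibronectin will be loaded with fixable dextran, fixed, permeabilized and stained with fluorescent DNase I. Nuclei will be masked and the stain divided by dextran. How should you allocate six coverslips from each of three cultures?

Model answer. The design credits all bound probe to one target. Whenever something else feeds a total, the target is overestimated, and replication repeats the error. In searches for RNA-binding proteins, for example, free protein travels with RNA-crosslinked complexes during extraction, so even reproducible enrichment exaggerates binding.

Here the extra contributors are filament pointed ends and mitochondria, which also bind DNase I. In Aplysia growth cones, non-extractable staining is highest centrally, so the ratio probably understates peripheral enrichment. A fibroblast gradient could likewise be missed, but that is only a suspicion, and some coverslips must go to testing it.

I would fix three per culture as planned. I would extract the other three alive for 3–5 minutes with 1% Triton X-100, in an osmotically matched stabilizing buffer containing 10 µM each of phalloidin and taxol, then wash once and fix. After identical staining and imaging, I would divide each region's mean extracted DNase I signal by its fixed-first mean, and report these fractions beside the enrichment. A larger inner fraction would suggest that enrichment is understated, and a larger edge fraction that it could be an artifact.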